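What can happen between the first sample and the last? During simulated digestion of an oily drug formulation, the drug in the watery phase can plunge within minutes and then partly recover, possibly because digestion products briefly overwhelm the medium. The endpoint understates the plunge.

Likewise, a dye marking mouse lung macrophages can appear temporarily in dendritic cells during allergen exposure, perhaps because they eat marked cells. Checks before and afterwards make the dye seem more selective than it is. In each case, recovery conceals an event.

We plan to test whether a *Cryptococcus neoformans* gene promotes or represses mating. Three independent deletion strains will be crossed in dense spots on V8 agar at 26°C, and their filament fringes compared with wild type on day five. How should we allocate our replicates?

Every replicate would share one late reading, and repetition cannot restore a difference that has faded.

| Trigger | Passing event | Late impression |
|---|---|---|
| Enzyme | Drug plunges | Small drop |
| Allergen | Dye strays | Selective label |
| Mixing partners | Mutant may lead | Poor mating |

You could thus reproducibly mistake a repressor for an activator. A mutant lacking one can filament by eight hours yet leave a thinner fringe. The cause is unproven and laboratories disagree, so test for this in your strains.

Because edges can mislead even on slides, change where you look as well as when. Give each strain replicate V8-coated slides, thinly spread with diluted mixture at matched counts. At 8–9, 18 and 44 hours, count filaments per microcolony in the sparse interior. Read earlier onset and higher counts as loss of repression.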